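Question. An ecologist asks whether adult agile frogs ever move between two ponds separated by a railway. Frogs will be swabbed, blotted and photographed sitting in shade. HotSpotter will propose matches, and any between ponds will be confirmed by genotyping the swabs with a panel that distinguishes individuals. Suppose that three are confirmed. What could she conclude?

Model answer. Recognition here begins with images of a textured body in an uncontrolled posture. Such images can mislead software, because shadows imitate markings and folds conceal them. Frogs photographed this way may go unrecognised, which is why they are better held underwater, legs drawn back, when every recapture counts.

To spoil this conclusion, though, the errors would have to create a crossing. Genotyping excludes false pairings, and any overlooked matches could only add to the three. Since she asks only whether movement ever occurs, neither error changes her answer. She can conclude that frogs do move between the ponds, and her dry, sitting photographs are adequate.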